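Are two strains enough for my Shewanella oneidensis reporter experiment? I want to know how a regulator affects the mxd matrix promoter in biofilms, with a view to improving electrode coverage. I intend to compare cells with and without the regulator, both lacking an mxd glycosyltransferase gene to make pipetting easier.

Your convenience deletion sits in the very locus you are reporting on. In unshaken Vibrio fischeri, that arrangement turns a barely visible LitR effect on the sypA reporter into about a doubling. Whether mxd behaves similarly is an open question, so add both mxd-intact strains.

Collect all growth, scraping the surfaces, verify lysis by microscopy and normalize to protein. This is a sensible but unproven way to avoid missing active cells. Calculate the regulator's fold effect in each background. If they match, two strains will do afterward. Otherwise, use the intact whole-culture value.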